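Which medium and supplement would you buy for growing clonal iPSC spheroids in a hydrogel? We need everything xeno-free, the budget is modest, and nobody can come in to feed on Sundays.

I'd buy NutriStem hPSC XF and the CEPT cocktail (chroman 1, emricasan, polyamines and trans-ISRIB). NutriStem is xeno-free and contains human albumin, which can help sparse single cells, and CEPT generally gives better clonal survival than Y-27632 at little cost per well.

Adapt the cells for two or three passages first. Use 50 nM chroman 1, 5 µM emricasan, 1x polyamine supplement and 0.7 µM trans-ISRIB in both the gel and the overlay, and withdraw it after one to three days. Seed on Monday or Tuesday so the fragile stage is over by the weekend, then give a double volume on Saturday and feed early on Monday. Small spheroids will cope with that gap.

If Saturdays are difficult too, or your cells are already in E8, choose Essential 8 Flex, which is designed for weekend breaks, and add 1% (w/v) human serum albumin or recombinant human albumin for at least the first 24 hours. If money is very tight, 10 µM Y-27632 is a reasonable start in place of CEPT, usually with fewer spheroids. Keep the albumin, though, since E8 has none and Y alone may not protect sparse embedded cells. The benefit may not hold in every lab or gel, so compare with and without it.

Check the rest of the workflow too, because mTeSR1, mTeSR Plus, Matrigel, Geltrex and standard Accutase all contain animal material. TrypLE Select works for dissociation. Before ordering in bulk, test one bottle in your actual gel at two or three cell densities.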